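What if your yardstick changes length during the experiment? Geneticists detect alternative splicing by comparing each piece of a gene's message with the whole. Certain software combinations overstate changes in the whole, probably by preferring bright probes. When a gene becomes more active, ordinary pieces then seem to have been left out.

Cell biologists likewise compare the phosphate-tagged form of the enzyme GSK3β with its total amount. The drug CHIR99021 can reduce that total, for reasons still unknown, so tagging seems to increase when it hasn't. In each case, movement in the standard gets credited to the thing being measured.

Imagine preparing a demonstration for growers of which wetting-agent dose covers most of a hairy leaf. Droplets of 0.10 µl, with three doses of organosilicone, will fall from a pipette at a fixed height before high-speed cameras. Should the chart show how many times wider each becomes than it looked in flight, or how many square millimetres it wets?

Width in flight is the yardstick here, like the whole message or the total enzyme. It stretches for a reason peculiar to this system: pipetted droplets can carry air bubbles, and do so more often with more wetting agent. A swollen droplet can leave the biggest patch yet show the smallest fold increase, sending growers home with the order reversed.

Chart the square millimetres. Photograph the patches from above at the same time after they settle, with the same liquid volume in every droplet, and see whether the order holds among those without bubbles. Anyone wanting a fold increase should divide patch diameter by the width of the liquid alone, 0.576 mm for this volume.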